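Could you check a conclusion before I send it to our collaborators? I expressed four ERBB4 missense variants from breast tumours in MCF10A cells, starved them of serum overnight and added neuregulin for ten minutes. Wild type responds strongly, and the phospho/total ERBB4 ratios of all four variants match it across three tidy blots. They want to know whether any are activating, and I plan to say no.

Report them as undetermined. Activating variants can match wild type after overnight starvation and a brief pulse, however tidy the blots.

Measure phosphorylation under the prolonged deprivation used to test growth. Culture the variants, wild type, vector and the known activating variant S303F for eight days without EGF, keeping 10% serum and the other supplements, with and without continuous 50 ng/mL neuregulin-1β. Divide each phospho/total ratio by wild type's in the same medium. A reproducible excess means activating. Negatives count only if S303F separates, and still need a second cell model.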